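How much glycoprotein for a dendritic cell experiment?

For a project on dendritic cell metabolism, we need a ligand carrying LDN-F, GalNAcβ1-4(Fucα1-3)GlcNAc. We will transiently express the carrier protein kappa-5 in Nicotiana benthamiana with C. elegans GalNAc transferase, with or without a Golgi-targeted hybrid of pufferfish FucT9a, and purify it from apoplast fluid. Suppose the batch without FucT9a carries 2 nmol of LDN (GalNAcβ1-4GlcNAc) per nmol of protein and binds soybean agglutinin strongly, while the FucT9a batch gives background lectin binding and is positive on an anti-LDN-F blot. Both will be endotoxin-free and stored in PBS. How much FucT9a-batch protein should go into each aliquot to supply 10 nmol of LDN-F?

The tempting arithmetic is 10 nmol divided by two, giving 5 nmol of protein. But that two was measured on the batch without FucT9a, so I need to see whether it survives the journey in the other plants.

In the Golgi, kappa-5 first receives GalNAc on its antennae, and FucT9a can then fucosylate the resulting LDN. If that were the only change, the sites would convert one for one. However, coexpressing another transferase could alter GalNAc transferase expression or localization, changing how much LDN gets built.

The protein then sits in the apoplast until harvest, exposed to plant hexosaminidases that can remove terminal GalNAc. So the two LDN per protein are the survivors of trimming, and I don't know how many were originally made. Fucose could change that survival, and trimmed protein would still be purified and counted as kappa-5. The LDN-F content could therefore lie on either side of two.

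Do the binding results close the gap? Soybean agglutinin falling to background tells me little accessible, unfucosylated LDN remains, but masked GalNAc and missing GalNAc both give that result. The blot shows that some LDN-F exists, and could be positive at 0.5 per protein as well as at two. Those cases require 20 and 5 nmol respectively. Storage in PBS should preserve the glycan, and endotoxin is already dealt with, so my real uncertainty is the number of motifs. Total fucose wouldn't supply it, because plants also fucosylate the glycan core.

I would measure LDN-F per protein on the FucT9a batch before aliquoting, using quantitative glycopeptide LC-MS/MS that includes site occupancy and distinguishes antenna from core fucose. Each aliquot should then contain 10 nmol divided by that ratio. I am confident the present data cannot fix the amount, and assuming 5 nmol risks a substantially wrong dose.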